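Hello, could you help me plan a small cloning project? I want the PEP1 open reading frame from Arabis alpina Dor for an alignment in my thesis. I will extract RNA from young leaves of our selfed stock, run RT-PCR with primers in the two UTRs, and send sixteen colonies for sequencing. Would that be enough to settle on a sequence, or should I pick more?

Dor makes two PEP1 coding sequences from duplicated first exons, and your forward primer decides which dominates the colonies. The winner may represent only a few percent of leaf transcripts, and picking more colonies will not correct that. Split your cDNA between two reactions with the same reverse primer and different forward primers, trying the new one just upstream of the start codon. Clone and count the products separately, keeping rare inserts. Match the forms to genomic sequence extending about 10 kb upstream, then put both in your alignment, labelled by copy.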